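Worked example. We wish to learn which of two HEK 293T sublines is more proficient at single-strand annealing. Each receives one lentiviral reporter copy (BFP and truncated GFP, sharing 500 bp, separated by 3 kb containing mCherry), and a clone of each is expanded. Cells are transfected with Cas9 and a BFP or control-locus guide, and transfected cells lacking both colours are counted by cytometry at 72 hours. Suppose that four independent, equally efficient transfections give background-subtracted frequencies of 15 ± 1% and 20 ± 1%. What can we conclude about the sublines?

The five-point gap is large compared with the scatter, so we first ask what was replicated. All four transfections used the same clone of each subline. The errors therefore describe how reproducibly we can measure those two clones.

Lentivirus integrates at a different position in each clone, and local chromatin and transcription affect both Cas9 cutting and the choice of repair pathway. Individual HEK 293T clones also differ in karyotype and gene expression. These influences could readily produce a 1.3-fold difference between two clones of the same subline. Equal transfection efficiency and background subtraction do not remove them, and further transfections would only measure the same pair more precisely.

To compare sublines, we need several independent clones of each, treating the clone as the replicate, or polyclonal pools transduced at low multiplicity to average over many integration sites.

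We can conclude that the second clone gives more annealing events at its reporter, but we cannot tell which subline is more proficient.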